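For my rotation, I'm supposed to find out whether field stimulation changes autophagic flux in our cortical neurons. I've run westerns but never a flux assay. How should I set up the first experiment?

Start with an LC3 western on four conditions: sham and stimulated, each with vehicle or bafilomycin A1. LC3-II can rise because autophagosomes form faster or clear more slowly, so you estimate flux from how much extra accumulates when bafilomycin blocks degradation.

Use sister cultures at around 14 days in vitro, with roughly 500,000 neurons per well of a six-well plate. Add 100 nM bafilomycin or matched DMSO (0.1% or less) 30 minutes before stimulating for two hours, and harvest everything as stimulation ends, since LC3-II can shift during recovery. Add the drug to their conditioned medium, since a medium change can itself alter autophagy. Use your lab's established pulse settings, or pilot 1 ms biphasic pulses at 10 Hz in short trains, raising the voltage until a calcium indicator shows responses that TTX blocks. Shams should get idle electrodes.

Check that the drug works with the electrodes running, because carbon can adsorb it and electrolysis may degrade it. Stimulation may also weaken the block in the cells themselves, though that's uncertain in cortical neurons. LysoTracker signal should disappear in a spare stimulated bafilomycin well. Also confirm under stimulation that 200 nM gives no more LC3-II than 100 nM, and keep drug-exposed electrodes away from vehicle wells. Bafilomycin also impairs synaptic vesicle refilling, so confirm any effect with leupeptin plus E-64d.

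Rinse in cold PBS, lyse directly in SDS buffer and run 15 to 20 µg promptly on a 15% gel. Transfer to 0.2 µm PVDF, keeping it short, as LC3 is easily lost. LC3-I runs near 16 kDa and LC3-II near 14. Normalize LC3-II to total protein rather than LC3-I, and probe p62 too, though it may barely move this quickly.

Subtract vehicle from bafilomycin for sham and stimulated cells separately. A larger difference with stimulation indicates increased flux, while higher LC3-II with a smaller difference suggests impaired clearance. If stimulation lowers LC3-II in the bafilomycin wells, don't call it reduced flux until those checks pass, because a failing block looks the same. If bafilomycin does nothing in the shams, extend it to four hours before interpreting anything. Check for neurite beading and LDH release, and once the pilot works, repeat on at least three independent neuron preparations.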